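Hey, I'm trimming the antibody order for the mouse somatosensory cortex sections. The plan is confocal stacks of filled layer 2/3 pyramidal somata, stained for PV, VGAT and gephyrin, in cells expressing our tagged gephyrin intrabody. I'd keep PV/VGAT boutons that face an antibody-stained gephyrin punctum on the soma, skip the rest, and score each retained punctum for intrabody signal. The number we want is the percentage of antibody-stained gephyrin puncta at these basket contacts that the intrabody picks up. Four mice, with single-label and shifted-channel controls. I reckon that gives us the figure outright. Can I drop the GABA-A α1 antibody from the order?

What α1 would buy you is a postsynaptic marker independent of gephyrin, so the question is whether your number needs one. Using gephyrin staining to stand for inhibitory synapses presumes that they all carry detectable gephyrin, and some perisomatic contacts may have little or stain poorly, though results on this differ between labs. That would matter if you were reporting the fraction of all basket synapses detected. Your denominator, though, is explicitly antibody-stained gephyrin puncta, so contacts without them fall outside the claim, and α1 would not change which puncta you count.

Could you need it to identify the contacts? PV and VGAT together, apposed to a filled pyramidal soma, already make a good case for a basket terminal. Chandelier terminals target the axon initial segment, and VGAT excludes PV-positive excitatory fibres. Receptor subunit staining would add little to that assignment.

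Then there is the fact that both probes bind the same protein. The intrabody could alter clustering or hinder antibody access, so the result describes antibody-visible puncta in expressing cells. That is the population you have specified, and α1 staining would not by itself settle either possibility. Selecting puncta first and then scoring the intrabody also keeps the measurement from being circular.

The remaining ways to inflate the percentage are bleed-through among your several channels and chance overlap with diffuse intrabody signal in the soma. Your single-label and shifted-channel controls address those directly. Four mice should give a reasonable descriptive estimate, with the animal as the replicate.

So yes, drop the α1 antibody and go ahead. I'm confident that the design measures the percentage you describe without it.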